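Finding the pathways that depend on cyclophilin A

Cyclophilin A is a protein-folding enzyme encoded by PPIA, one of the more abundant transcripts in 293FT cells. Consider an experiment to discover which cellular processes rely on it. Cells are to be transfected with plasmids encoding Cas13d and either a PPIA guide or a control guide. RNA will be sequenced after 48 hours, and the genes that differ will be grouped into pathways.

The enzyme shapes this gene list. With such a target, DjCas13d ordinarily changes hundreds of additional genes, while hfCas13d changes far fewer and depletes the target about equally. Neither intact rRNA nor marginally deeper knockdown justifies choosing DjCas13d. As laboratories have obtained differing results, test both locally with an identical spacer and a separate, untargeted mCherry gene. Measure PPIA and fluorescence against each enzyme's own non-targeting control. Use hfCas13d when its knockdown is adequate and its reporter loss is no greater, and reserve DjCas13d for cases where your own RNA-seq comparison supports it.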